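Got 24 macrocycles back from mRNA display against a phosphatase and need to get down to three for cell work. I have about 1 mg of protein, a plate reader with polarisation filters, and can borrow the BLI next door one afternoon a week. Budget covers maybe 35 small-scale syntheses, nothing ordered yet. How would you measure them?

I'd make all 24 with a biotin and PEG spacer where the mRNA was attached, and rank them provisionally by BLI on streptavidin sensors. Binding the larger partner from solution gives a good signal.

Load lightly and screen at 200 nM phosphatase with reference sensors, then run the best eight from about 1 to 300 nM. Include 0.05% Tween, plus reducing agent for a cysteine phosphatase. Allow three afternoons and a few hundred micrograms of protein.

Remake the top six untagged. A new tag might weaken binding even at the end that carried the mRNA, so also remake up to two weak hits that were highly enriched or alone in their family. That leaves at least three syntheses for repeats and inactive controls. Confirm by solution competition, then choose on untagged affinity, solubility and selectivity across different families.

If you only want inhibitors, order everything untagged and use a DiFMUP assay at Km instead. Competition FP with one fluorescent hit is the fallback if BLI time disappears.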